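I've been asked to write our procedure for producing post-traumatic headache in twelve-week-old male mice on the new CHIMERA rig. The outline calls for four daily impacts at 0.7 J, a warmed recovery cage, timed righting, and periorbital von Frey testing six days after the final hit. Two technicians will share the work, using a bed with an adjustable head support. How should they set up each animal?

The outline fixes how much injury to deliver but leaves open where it goes, and its only immediate check is a response different from the one we want. A check like that can pass while the intended effect fails, if only the intended effect is sensitive to location.

Righting tells us about loss of consciousness, whereas we need trigeminal sensitization. If one technician sets the head farther back, so that the piston lands forward, those mice could look properly injured and still test like shams. Pooling them would shrink our effect, and the righting log wouldn't tell us why.

The particular fact to build around is that bregma hits produce periorbital allodynia, while identical hits about 5 mm forward give little or none. No sharp boundary is known, so I can't offer a safe tolerance. Both technicians will center impacts on the midline over bregma, fix the head by the same external landmarks, and ink the piston to verify contact. Since the rig is new, we'll pilot bregma against sham and size the main study from that threshold difference.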